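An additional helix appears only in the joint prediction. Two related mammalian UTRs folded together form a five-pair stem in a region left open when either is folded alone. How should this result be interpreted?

Treat it as a candidate helix whose credibility depends on how the two sequences differ there. Joint folding can reveal a real stem that is marginal in each sequence, but five pairs can easily match by chance.

Look first at the ten paired positions. If they are identical, as is common in related mammals, the program may be rewarding conservation, which could equally reflect a protein or miRNA binding site. Pairwise stochastic grammars trained on diverged homologs can learn that conserved bases tend to pair, so if you used one, fold each UTR against a copy of itself. If the stem appears there too, the joint prediction is no evidence that the second species supports it. Changes on both sides that preserve a pair are real support, while a single change to a GU pair counts for less. If the stem depends on nearby gaps, suspect that the alignment was shifted to create it, and see whether it survives with a sequence-only alignment.

Then check each sequence's pair probabilities with RNAfold -p, since a region drawn open can still pair in a sizable minority of structures. Values around 0.2 to 0.4 in both make the stem plausible, whereas values near zero call for stronger comparative evidence. It should also survive moving the window boundaries by 50 nt.

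The best next step is to run 20 or more diverse mammalian orthologs through RNAalifold and R-scape. If the region is too conserved to be informative and the stem matters to your work, use DMS or SHAPE probing, followed by disrupting and compensatory mutations in a reporter.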